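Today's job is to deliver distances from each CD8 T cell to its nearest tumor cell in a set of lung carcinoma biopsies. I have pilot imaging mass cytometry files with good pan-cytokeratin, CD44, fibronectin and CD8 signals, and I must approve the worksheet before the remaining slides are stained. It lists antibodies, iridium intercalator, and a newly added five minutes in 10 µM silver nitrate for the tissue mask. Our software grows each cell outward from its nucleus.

Every distance depends on the nuclei being real, so I am striking out the silver. Even this dilute, it can form flakes with the iridium stain. The software could grow false cells around them, and any classed as tumor could shorten my distances. Excluding silver during analysis would leave those iridium seeds behind. For the mask, I will rescale pan-cytokeratin, CD44 and fibronectin so that their 0.5th and 99.5th percentiles become zero and one, clip, and average. I will segment with that composite and iridium before measuring anything.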